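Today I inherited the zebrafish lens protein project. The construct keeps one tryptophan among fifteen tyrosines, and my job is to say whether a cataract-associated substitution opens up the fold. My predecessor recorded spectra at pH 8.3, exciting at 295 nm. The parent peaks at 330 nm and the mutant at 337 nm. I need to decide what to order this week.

I should order tryptophan-free versions of both proteins. The substitution might simply lower a tyrosine's pKa, and tyrosinate, which absorbs at 295 nm and emits at 340-345 nm, would shift the peak much as opening would. I will scan both controls under the original conditions, at equal concentration. If neither fluoresces appreciably, the shift belongs to tryptophan. If either does, I will label the site with 7-azatryptophan and compare again using 310 nm excitation and detection near 380 nm, provided labelling preserves folding and unlabelled samples stay dark.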